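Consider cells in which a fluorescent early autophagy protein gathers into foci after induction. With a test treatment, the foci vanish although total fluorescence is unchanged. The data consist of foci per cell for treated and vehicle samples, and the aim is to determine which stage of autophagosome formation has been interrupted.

Let N membrane sites each hold n molecules. Bound protein equals Nn, but foci appear only when n exceeds a visibility threshold. If n shrinks while N grows, foci disappear even as binding persists or rises.

Binding therefore needs its own measurement. Fractionate identically treated cells, immunoblot the membrane pellets, and calculate R = (target/membrane marker, treated) ÷ (target/membrane marker, vehicle). Measure ATG8–PE separately on a urea gel.

With steady totals, R below one supports impaired recruitment or retention. Barring aggregation, R ≥ 1 with reduced ATG8–PE suggests arrest after binding, at or before lipidation.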